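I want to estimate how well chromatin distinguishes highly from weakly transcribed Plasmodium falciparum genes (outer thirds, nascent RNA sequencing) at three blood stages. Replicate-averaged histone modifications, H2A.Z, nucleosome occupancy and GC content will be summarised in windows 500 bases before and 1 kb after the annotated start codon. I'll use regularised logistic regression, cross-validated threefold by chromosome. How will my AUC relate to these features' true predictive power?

Let's start with what the AUC responds to: anything in our features that ranks a high-labelled gene above a low-labelled one. Holding out whole chromosomes keeps neighbouring genes, with their shared chromatin, from straddling training and test sets. If the features carried no information about the labels, we'd get about 0.5.

Now let's draw a gene. Transcription often starts several hundred bases before the start codon, so our upstream window will sometimes cover untranslated sequence and miss the core promoter. Could that hide the signal? For a large loss, most of the information would have to sit in a narrow feature outside both windows. But H2A.Z and associated acetylation extend broadly across P. falciparum intergenic regions, heterochromatin covers whole genes, and our coding window captures gene-body differences directly. Start codons are also well defined, whereas many genes have several transcription start sites. We'll blur some fine nucleosome positioning, at a cost I'd roughly put at a few hundredths of AUC or less.

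What else could produce a signal if chromatin were unrelated to transcription? Both the labels and the chromatin tracks come from sequencing, and in this AT-rich genome, base composition affects read recovery. Shared bias could therefore lift us above 0.5. To dominate, though, it would have to sort genes into opposite outer thirds. Those groups should differ severalfold or more in transcription, while composition averaged over coding sequences varies far less than it does between coding and intergenic DNA. A modest contribution is more likely, and a GC-only model would show how much the chromatin measurements add.

So we should expect a fair estimate of these features' predictive power at each stage, probably slightly conservative because of measurement noise, a linear model and training on about two thirds of the genes. Start-codon anchoring is unlikely to depress it much. The estimate applies to separating the outer thirds, which is easier than classifying all genes.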